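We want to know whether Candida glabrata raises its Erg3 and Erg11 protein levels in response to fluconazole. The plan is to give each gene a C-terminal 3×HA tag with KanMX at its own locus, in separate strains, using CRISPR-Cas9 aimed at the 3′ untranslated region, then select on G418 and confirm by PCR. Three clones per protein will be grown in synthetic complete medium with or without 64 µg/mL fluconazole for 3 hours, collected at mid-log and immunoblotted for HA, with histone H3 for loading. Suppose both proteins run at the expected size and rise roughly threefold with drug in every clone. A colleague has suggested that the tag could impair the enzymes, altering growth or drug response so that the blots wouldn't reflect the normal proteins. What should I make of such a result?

Tagging a gene at its own locus leaves it under its native promoter, and 3×HA adds only about 4 kDa. Fluconazole inhibits Erg11, and the resulting sterol depletion activates Upc2A, which raises transcription of ergosterol genes, including ERG3 and ERG11. Your blot therefore reads the output of the normal promoters, with the same tag and altered 3′ region present in both treated and untreated cells.

For your colleague's concern to overturn the result, the tag would have to create a drug-dependent rise that the normal protein lacks. A constant effect on abundance or detection cancels from the ratio. A partly disabled enzyme would tend to activate sterol feedback before any drug was added, raising the baseline and, if anything, shrinking the induction. A weakened Erg11 might make cells more sensitive to fluconazole, but 64 µg/mL is already a substantial dose for triggering this response in ordinary cells.

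The two sets of strains also support each other. The Erg3-tagged cells have a completely normal Erg11, so their response cannot come from a compromised drug target. Two different tagged enzymes would each have to misbehave in a way that happened to mimic the pathway's expected regulation, which is unlikely. The expected band sizes show that you are measuring full-length proteins, and agreement across three clones argues against a stray editing event. Comparing growth with the parent on fluconazole would be worthwhile if you later use these strains to study resistance, but this conclusion does not depend on it.

I would take the result at face value. Provided the bands are in the linear range and normalised to H3, report that three hours of 64 µg/mL fluconazole raises Erg3 and Erg11 levels roughly threefold, as measured with endogenous HA tags.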